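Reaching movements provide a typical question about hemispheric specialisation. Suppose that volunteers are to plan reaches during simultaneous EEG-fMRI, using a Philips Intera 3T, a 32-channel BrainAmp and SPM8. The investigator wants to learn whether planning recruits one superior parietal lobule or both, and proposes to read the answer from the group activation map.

The map cannot distinguish inactive cortex from untested cortex. With this equipment, left parietal tissue can be dark enough for SPM to exclude, and one affected volunteer removes it for everyone. Examine masks and mean images first. To recover usable signal, multiply each volunteer's normalised, smoothed volumes by G / M, the grand mean image over their own smoothed mean, guarding against near-zero divisors. This approach is practical, though not established as better than adjusting the mask. Refit, confirm coverage and compare the hemispheres' temporal signal-to-noise ratios. Judge laterality only if both lobules were tested.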